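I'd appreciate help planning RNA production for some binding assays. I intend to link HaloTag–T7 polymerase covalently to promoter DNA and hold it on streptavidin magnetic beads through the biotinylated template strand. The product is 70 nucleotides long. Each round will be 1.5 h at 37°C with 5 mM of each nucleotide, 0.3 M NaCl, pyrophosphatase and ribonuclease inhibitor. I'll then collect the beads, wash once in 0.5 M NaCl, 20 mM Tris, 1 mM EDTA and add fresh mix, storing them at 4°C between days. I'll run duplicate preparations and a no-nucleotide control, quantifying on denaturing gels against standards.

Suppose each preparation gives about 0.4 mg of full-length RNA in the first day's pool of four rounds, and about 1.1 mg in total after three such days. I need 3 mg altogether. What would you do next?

I would keep both bead preparations running under the same conditions. Two more days of four rounds each should take you past 3 mg of full-length RNA in the crude pools.

You already have about 2.2 mg between the duplicates, so you need another 0.8 mg. Each preparation made 0.4 mg on the first day and 0.7 mg over the next two, averaging 0.35 mg a day. If that decline is steady, it amounts to roughly 10% a day, and you can expect about 0.30 mg from each on day four and 0.27 mg on day five. Your combined total would then be roughly 2.8 mg after day four and 3.4 mg after day five.

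The main question with reused beads is whether the washes and overnight storage strip off or inactivate the polymerase, and your yields answer it. Twelve rounds gave about 92% of what you would have obtained with no decline at all. That fits the design, since the covalent link keeps the enzyme with its promoter DNA and biotin–streptavidin binding readily withstands 0.5 M NaCl. There is little to gain from rebuilding or reoptimising a system that is working this well.

If the 3 mg must be purified material, allow for your recovery. At an illustrative 70%, you would need about 4.3 mg of crude product, which means roughly four to five more days with both preparations. Purifying the RNA you already have will give you the actual figure while the beads keep working.

Continue to quantify each day's pool on the denaturing gel, and keep the collected RNA frozen. Once you have enough, combine the pools, purify, exchange into your binding buffer and refold as one batch, so that all the assays use the same stock.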